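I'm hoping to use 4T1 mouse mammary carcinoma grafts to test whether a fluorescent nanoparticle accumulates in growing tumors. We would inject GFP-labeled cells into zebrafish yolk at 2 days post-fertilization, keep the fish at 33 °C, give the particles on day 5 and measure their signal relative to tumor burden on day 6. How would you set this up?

First establish that you will have a growing tumor on day 5. Otherwise, you could be measuring particles in a disappearing graft. Human melanoma shrinks in yolk while growing at other sites, and B16 mouse melanoma at 31 °C expands until day 3, then abruptly declines. Whether 4T1 at 33 °C follows either course is unsettled, and outcomes aren't consistent between labs.

Before using particles, graft yolk and the perivitelline space at 33 °C. Image each day through day 6, expressing burden as GFP area × mean intensity, calibrated to cell number and relative to day 0. If there is a peak, calculate peak/initial and final/peak to separate growth from persistence. If not, use final/initial.

For a late fall, start with dexamethasone at a dose the fish tolerate. It prevents the B16 drop, and a vehicle group will show whether that carries over to 4T1. Don't bank on it for grafts that dwindle immediately.

Give the particles at a site and time where burden is still rising, moving to the perivitelline space if only those grafts grow.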